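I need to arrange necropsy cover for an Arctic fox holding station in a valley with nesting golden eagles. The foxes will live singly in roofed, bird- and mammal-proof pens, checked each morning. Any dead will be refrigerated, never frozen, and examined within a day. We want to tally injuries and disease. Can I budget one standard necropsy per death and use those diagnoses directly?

Freezing artefacts are a familiar objection, but these bodies will only be chilled in storage. I do pause over the unattended hours, because anything that consumes evidence before inspection can make a cause seem rare. On open ground, birds eat the talon wounds from a fox's neck and shoulders, leaving perhaps an intact skull and severed ribs. Feathers in the mouth, probably from biting back, can then reveal an overlooked eagle attack.

All of that needs an animal to reach the fox. These pens admit neither attacker nor scavenger, and there is no pen mate to feed on the body.

I'll book one standard necropsy per death, with routine histology, and enter the diagnoses as reported. The schedule needs no extra rounds, no allowance for feather identification and no category for probable eagle kills.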